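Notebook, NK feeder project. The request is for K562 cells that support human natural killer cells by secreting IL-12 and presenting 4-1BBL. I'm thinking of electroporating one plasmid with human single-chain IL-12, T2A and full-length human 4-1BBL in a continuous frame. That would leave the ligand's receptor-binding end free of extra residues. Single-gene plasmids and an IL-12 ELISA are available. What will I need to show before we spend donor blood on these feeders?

I need to see the ligand on the outside of the cells. With this layout, cultured B16-F10 mouse melanoma cells lose nearly all surface staining for mouse 4-1BBL while still releasing ample IL-12. I can't assume the human protein in K562 follows suit, but if it did, my ELISA would look fine and I'd blame poor NK growth on the donor.

So I'll electroporate three groups with equal total DNA: the linked plasmid, the single-gene pair and empty vector. After 48 hours I'll stain intact cells for 4-1BBL, read them by flow, and assay the supernatants.

Two low readouts would send me back to the electroporation settings. Two readouts within roughly twofold of the pair would let me keep the design and test it on NK cells.

If only the ligand drops out, I'll use the pair while trying a reversed plasmid. It would have 4-1BBL with its anchor but no signal peptide or stop, then T2A, then IL-12 with its leader and stop. I'd retest its expression and function.

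I'm booking the cytometer before requesting blood.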